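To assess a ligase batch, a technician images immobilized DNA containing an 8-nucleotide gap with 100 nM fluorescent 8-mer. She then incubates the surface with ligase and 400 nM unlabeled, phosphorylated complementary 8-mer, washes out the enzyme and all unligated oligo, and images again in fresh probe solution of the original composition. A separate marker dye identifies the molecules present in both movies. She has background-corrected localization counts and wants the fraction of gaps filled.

Use ordinary site blocking, and calculate the filled fraction as 1 − N/N₀, where N₀ and N are the counts before and after treatment for the same molecules and recording time.

To derive this, let M open gaps each receive probe visits at frequency f, with mean dwell τ. A movie of duration T and frame time Δt yields N₀ = MfτT/Δt. Permanently filling a fraction θ leaves N = (1 − θ)MfτT/Δt. The remaining gaps see the same solution as before, so f and τ cancel, leaving θ = 1 − N/N₀.

That cancellation can fail when free complementary oligo is present during imaging. At 100–600 nM it can shorten probe dwells even without a toehold, although labs disagree about how generally this happens. Such experiments call for measuring dwell and frequency against both matched and mismatched competitors.

Here the unligated oligo was washed away before the second movie, so none remains to disturb a bound probe. No competitor titration is needed. She can confirm from the existing movies that dwells agree, and report θ as usual.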